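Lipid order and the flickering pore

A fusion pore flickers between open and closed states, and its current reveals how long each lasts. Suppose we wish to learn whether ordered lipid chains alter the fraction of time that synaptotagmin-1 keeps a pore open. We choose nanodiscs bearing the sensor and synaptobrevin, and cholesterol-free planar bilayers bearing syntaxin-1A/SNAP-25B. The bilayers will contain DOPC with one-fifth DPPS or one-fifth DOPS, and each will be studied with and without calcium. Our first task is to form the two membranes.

Planar bilayers are normally painted from lipids in n-decane, but DPPS does not dissolve in that solvent. This knowledge comes from laboratory practice rather than quantitative solubility work. The tempting response is to settle for soluble DOPS, yet a shared headgroup does not make the lipids equivalent. In cholesterol-free membranes containing DOPS, synaptotagmin-1 responds to calcium by penetrating the bilayer and stabilizing pores. Tightly packed DPPS largely prevents both actions. The experiment therefore needs DPPS, delivered from water as follows.

1. Suspend 80:20 DOPC/DPPS in pure water at 30 mM. Make a matching suspension of DOPC/DOPS.

2. Mix 5 µl of suspension with 1 µl of t-SNARE liposomes containing about 400 µM lipid and 400 nM protein. No separate delivery of t-SNAREs is then needed.

3. Pipette the mixture over the aperture. Lay the cup horizontally in a vacuum desiccator and dry for 60 minutes.

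4. Mount the cup immediately and add 25 mM HEPES, 10 mM KCl, pH 7.4, to the trans chamber.

5. Press firmly on top of the cup, driving buffer through the aperture to unplug it.

6. Fill the cis chamber with 25 mM HEPES, 100 mM KCl. Reseal the aperture with a fine brush dipped in plain decane.

7. When the bilayer has formed, exchange the cis buffer and add nanodiscs. Record in 0.5 mM BAPTA or 0.5 mM free calcium.

Water and decane together may allow DPPS into the bilayer, or the decane may favor DOPC and leave less DPPS than intended. The 80:20 ratio should accordingly be reported as that of the starting mixture.

Painting the control would make the membranes differ in preparation as well as in lipid. For this comparison, take both the DPPS and the DOPS membranes through all seven steps.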